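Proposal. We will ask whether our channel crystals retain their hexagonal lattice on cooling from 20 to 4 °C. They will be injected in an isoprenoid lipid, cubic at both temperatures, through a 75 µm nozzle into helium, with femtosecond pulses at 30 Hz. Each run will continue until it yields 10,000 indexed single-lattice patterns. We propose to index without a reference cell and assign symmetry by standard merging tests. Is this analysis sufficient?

Review. The comparison uses an unconfined stream at two temperatures, so the runs may expose different amounts of material per shot. That matters whenever a conclusion rests on how often crystals are seen. Cold cubic phase can broaden and turn lumpy under the pulses, probably by stiffening, roughly doubling hits while lowering the proportion indexed. Anyone using those rates to score crystal quality could be misled.

This may well happen here, but the answer comes from the positions and symmetry of reflections in single-lattice patterns. A thicker stream cannot change a crystal's lattice symmetry, and the stopping rule supplies equal numbers of patterns however quickly they arrive. The analysis is sufficient. Index and merge each set separately, and compare the assignments as proposed.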